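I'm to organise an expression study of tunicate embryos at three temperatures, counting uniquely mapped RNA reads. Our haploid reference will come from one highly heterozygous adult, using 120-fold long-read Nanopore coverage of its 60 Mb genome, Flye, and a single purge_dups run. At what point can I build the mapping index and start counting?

Every count will rest on something pieced together from two disagreeing sources. Such reconstructions acquire doubles and discontinuities, and subtracting doubles afterwards fixes only the first fault, sometimes partly.

Leftover alleles would make RNA reads map twice and be discarded, while contig breaks could truncate genes. I could call an active gene nearly silent.

The index therefore waits for a check of N50 and BUSCO duplication. If one purge isn't enough, I'll align the genomic reads to the complete draft with LAST and last-split, remove those assigned to flagged allelic contigs, and assemble the rest anew. With fresh coverage cutoffs each time, I'll repeat until purge_dups flags none. From all the rounds, not just the latest, I'll pick the best balance of contiguity and duplication that preserves completeness. Once that assembly is polished and annotated, I can index it.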